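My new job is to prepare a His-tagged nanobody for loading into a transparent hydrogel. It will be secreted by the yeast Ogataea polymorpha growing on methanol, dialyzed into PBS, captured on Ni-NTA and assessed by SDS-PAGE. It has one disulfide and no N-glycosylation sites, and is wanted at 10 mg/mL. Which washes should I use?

Oversized N-glycans are everyone's first fear with yeast, but this protein offers nowhere to attach them.

What bothers me is that capture selects for the tag, regardless of what else the molecule has picked up in the broth. Firmly adsorbed compounds get enriched with their carrier, and staining for protein won't expose them.

Methanol-induced Pichia leaves a yellow pigment on nanobodies that outlasts imidazole and strong salt. With a related yeast on the same feed, I suspect a perfect lane could still give me a tinted hydrogel, though I don't know that.

I'll split a small batch. Both halves get the imidazole wash, and one then gets 20 column volumes of 1% lauryldimethylamine N-oxide (LDAO) and 30 of detergent-free buffer. That cleans Pichia nanobodies without noticeable loss, and since Triton X-100 fails there, I'll skip it. Then I'll scan both at equal concentration from 350 to 500 nm. If the untreated half reads zero, ordinary washing will do. Otherwise I'll keep LDAO, provided it removes that absorbance and preserves yield and binding.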